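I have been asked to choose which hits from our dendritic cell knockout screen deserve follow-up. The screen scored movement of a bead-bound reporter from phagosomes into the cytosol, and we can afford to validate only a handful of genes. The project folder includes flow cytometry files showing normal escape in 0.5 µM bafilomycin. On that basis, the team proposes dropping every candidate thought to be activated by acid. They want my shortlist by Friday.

That filter assumes the treated phagosomes were neutral. If they still acidified a little, a protein triggered by mild acidity could have kept working, and I might discard the very gene we want. Reports on this conflict, so I need measurements from our screening cells.

First I'll run a time course with matched pHrodo beads, reading live, chilled cells and excluding beads that stain as external. A large fall relative to vehicle can conceal a rise from baseline, so I'll calculate (drug − baseline)/(vehicle − baseline).

Next I'll find the lowest ammonium chloride dose that keeps the trace flat, confirm that our reporter tolerates it, and maintain it throughout an escape assay alongside bafilomycin and vehicle. A cargo titration will tell me how large a loss we could miss.

If escape persists under both drugs with neutralisation verified, I can demote the acid-activated candidates. If only the base stops it, they stay, though its effects on swelling and trafficking mean they remain unproven. Until then, Friday's shortlist will exclude nobody's favourite gene merely for needing mild acidity.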